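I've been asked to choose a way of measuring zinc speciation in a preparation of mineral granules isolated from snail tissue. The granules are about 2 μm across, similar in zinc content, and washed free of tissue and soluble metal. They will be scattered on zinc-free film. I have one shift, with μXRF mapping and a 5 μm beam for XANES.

Self-absorption comes to mind first, but particles this small should keep it minor.

I'd naturally aim at bright spots and see whether they agree. That picks every reading by one criterion, and readings picked alike can all overlook the same thing. In a leaf, even clean off-hotspot points may be enriched, matching the hotspots while bulk XANES shows another ligand.

For that to happen, though, there must be metal in the faint areas. Mine are bare film. The granules are similarly loaded and each fits inside the beam, so no dilute pool is being left out.

Ordinary spot measurements will do. I'll map the film, scan a couple of dozen well-separated granules, fit them against standards on the same energy calibration, and report the mean and spread for the preparation.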